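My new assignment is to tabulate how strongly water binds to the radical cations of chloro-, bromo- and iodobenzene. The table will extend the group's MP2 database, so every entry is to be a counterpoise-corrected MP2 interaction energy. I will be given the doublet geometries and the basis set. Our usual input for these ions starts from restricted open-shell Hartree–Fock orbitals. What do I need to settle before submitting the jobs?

I remember that for these very ions there is a reason to prefer unrestricted Hartree–Fock (UHF). It arises in HFLD, which adds local coupled-cluster dispersion to a Hartree–Fock interaction energy. There, only the dispersion needs a restricted determinant, and taking the reference energy from UHF gives smaller average errors. If that were my job, I would start from UHF, inspect ⟨S²⟩ because heavy contamination may reverse the advantage, and compare references against CCSD(T) on one complex.

But my entries are MP2 energies. I won't be attaching a separate dispersion term to a reference energy of my choosing, since the whole second-order correlation energy is built on the starting determinant. For halobenzene radical cations with water, MP2 is more accurate from restricted open-shell (ROHF) orbitals than from UHF. The best reference in one method doesn't select the best in the other.

So our usual input is right. I will run ROHF-based MP2 on each complex, subtract the two fragment energies computed in the complex's basis, and enter those values.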